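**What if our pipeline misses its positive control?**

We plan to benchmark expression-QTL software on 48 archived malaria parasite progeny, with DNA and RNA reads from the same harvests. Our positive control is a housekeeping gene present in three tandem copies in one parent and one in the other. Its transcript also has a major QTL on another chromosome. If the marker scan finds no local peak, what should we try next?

**Best answer**

Your control assumes that a repeat reaches the offspring at its original length. Tandem copies can disappear or multiply inside an unchanged haplotype, so markers may preserve the pedigree after much of the dosage contrast has gone.

If that has happened to your three-copy array, the local signal will be weak, and you could end up "repairing" software that works.

Check the control before touching any thresholds. For all 48 progeny, divide deduplicated DNA depth across the repeated unit by depth in single-copy flanks, and plot the result by haplotype. Then test expression directly against copies within each genotype at the distant QTL. If many supposed three-copy progeny have fewer, and expression follows the measured count, choose a stable variant as the scan's positive control.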